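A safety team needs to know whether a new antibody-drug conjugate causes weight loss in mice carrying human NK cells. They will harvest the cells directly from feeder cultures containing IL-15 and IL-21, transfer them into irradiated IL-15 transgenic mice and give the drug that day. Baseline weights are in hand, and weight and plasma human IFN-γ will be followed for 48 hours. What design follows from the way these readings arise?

Approximate the observed loss as irradiation effect + cell activation effect + drug effect. Subtracting a cells-only control estimates the last term, but the middle term varies by donor and can itself endanger animals. It must therefore shrink before injection. Activation outlasts washing, so culture the washed cells for two to four days in RPMI with 10% serum and no cytokines. Host IL-15 supports them afterward. Because evidence is sparse, first verify reduced CD69, then stable weight and negligible human IFN-γ in irradiated, drug-free recipients of each donor's cells.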